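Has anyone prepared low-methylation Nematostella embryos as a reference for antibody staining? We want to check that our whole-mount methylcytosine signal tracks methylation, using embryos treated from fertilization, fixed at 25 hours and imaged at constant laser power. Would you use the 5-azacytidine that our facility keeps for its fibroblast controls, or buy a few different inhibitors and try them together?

A reference is useful only if you know its value, and the first route infers that value from what a drug does in another organism. Move a treatment between species and it may become much weaker or much harsher. Your supposedly depleted embryos could be damaged but still well methylated, and their bright staining would make you reject a good antibody.

Buy a few. Cytidine analogs are undependable in invertebrate embryos, and in Nematostella, 5-azacytidine, decitabine and zebularine all cause severe toxicity for modest demethylation. Your best prospect is GSK-3484862, a non-nucleoside inhibitor that at 5 µM leaves about a sixth of the methylation in embryos that look normal.

Run it alongside zebularine and solvent controls in three crosses, and reserve part of each batch for shallow enzymatic methyl sequencing. Choose a treatment that leaves the embryos intact, and judge your staining against the loss that sequencing shows.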